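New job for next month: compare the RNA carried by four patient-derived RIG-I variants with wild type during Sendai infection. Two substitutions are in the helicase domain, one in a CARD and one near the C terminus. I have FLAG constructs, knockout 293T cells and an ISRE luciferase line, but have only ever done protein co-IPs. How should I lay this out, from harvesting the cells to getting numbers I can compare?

I would run native FLAG RNA immunoprecipitation with RT-qPCR, essentially your co-IP kept RNase-free. Include wild type, the four variants and untagged RIG-I, each mock and infected, in three independent experiments.

- Use one 10 cm dish of knockout cells per condition, adjusting DNA for equal expression. Infect the next day, starting with Cantell strain at about 100 HA units/ml for 16 hours.

- Lyse cold in 50 mM Tris pH 7.5, 150 mM NaCl and 0.5% NP-40 with RNase and protease inhibitors. Save 5% as input.

- Bind to magnetic FLAG beads for two hours and wash four times. Keep 10% for a western and extract the rest with TRIzol and glycogen. Record yields.

- Assay Sendai copyback defective genomes, full-length genome, 28S, 18S and GAPDH. Calculate percent input, correct for recovered protein, and compare with wild type within each experiment. Inputs matter because variants can alter viral replication.

- Transfect 250 ng recovered RNA per well of ISRE cells (24-well plate), reading activity against wild-type dilutions.

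Pilot wild type against the untagged control first, and use one virus stock throughout, since defective genome content varies. If recovery is poor, try 0.1% formaldehyde crosslinking.

Run the ISRE assay on the constructs too, with and without virus, remembering that endogenous RIG-I in that line can mask defects. The CARD variant may change signaling alone, and the C-terminal one RNA binding. Helicase variants that bind ATP but cannot hydrolyze it may recover more RNA yet with near-background activity, probably because host RNA they cannot release crowds out viral RNA. Check for raised 28S:18S and reduced Sendai recovery. Helicase variants that signal without infection would justify sequencing mock pulldowns for self RNA.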